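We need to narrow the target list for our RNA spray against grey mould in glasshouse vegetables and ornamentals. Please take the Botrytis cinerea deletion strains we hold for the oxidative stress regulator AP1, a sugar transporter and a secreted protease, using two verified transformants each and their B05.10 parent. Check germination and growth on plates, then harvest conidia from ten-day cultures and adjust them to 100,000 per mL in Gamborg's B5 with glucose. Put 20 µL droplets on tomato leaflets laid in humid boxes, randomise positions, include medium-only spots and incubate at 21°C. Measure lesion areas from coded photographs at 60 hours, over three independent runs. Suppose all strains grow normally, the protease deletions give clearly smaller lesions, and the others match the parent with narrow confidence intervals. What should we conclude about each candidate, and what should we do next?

Smaller lesions from both protease deletions, with normal germination and growth, would give me reasonable confidence that the protease contributes to disease on tomato leaflets. Two verified transformants make a stray mutation unlikely, and coding, randomisation and three runs leave little room for scoring or position effects. Narrow intervals would also mean I cannot blame noise for the other two results.

But this assay is built to make B05.10 infect reliably, using plenty of spores, added nutrients and a detached, susceptible leaf. It tells me about spray targets only if the fungus needs the same genes on the crops we want to protect. Botrytis attacks very different hosts and tissues, and in our glasshouses that means petals, fruit and stem wounds as well as leaves. The protease might overcome a tomato defence protein and be irrelevant on a rose petal. AP1 could be dispensable here yet matter against a different oxidative defence, and the transporter could matter where the available sugars differ.

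The glucose in my droplets adds to that doubt, because it feeds the fungus through establishment and could mask a weakness in obtaining sugar from the host. Redundancy among transporters may be the likelier explanation, but this experiment cannot separate the two. I also know that a spray gives only partial silencing, so even a convincing deletion phenotype is no promise of control. That test will be worth paying for once I know which genes matter across the crops.

I would call the protease our leading candidate on tomato leaves, and record AP1 and the transporter as dispensable under these conditions without dropping either. Next I will run the same strains on a small panel, say tomato stem wounds, cucumber fruit and rose petals, comparing the present inoculum with a low-sugar one that still lets the parent infect. Genes whose loss consistently reduces disease across those tissues will go forward to RNA synthesis.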